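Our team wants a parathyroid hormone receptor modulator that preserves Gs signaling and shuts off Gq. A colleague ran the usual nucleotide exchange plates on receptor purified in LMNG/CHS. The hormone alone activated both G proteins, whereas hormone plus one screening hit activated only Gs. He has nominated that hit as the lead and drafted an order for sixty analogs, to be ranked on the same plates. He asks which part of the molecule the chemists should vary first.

A profile like this can come from a compound that truly redirects the receptor, but it can also come from holding the receptor in micelles. In detergent, including LMNG/CHS, one ligand combination may fail to activate one G protein while everything else works. If that has happened here, the chemists would spend months optimizing a property that disappears in a membrane.

Hold the order until the hit has been tested in lipid. Put some of the existing receptor into 12% bicelles (DMPC:CHAPSO, 2.8:1). Assay Gs and Gq with buffer, hormone, hit, and hormone plus hit, using saturating ligands, and compare each with the bicelle buffer control by Dunnett's test. Then apply those four treatments to cells carrying the full-length receptor, reading IP1 for Gq and cAMP for Gs.

If the hit still removes the Gq response in both systems, go ahead with the analogs. If Gq recovers, reconsider the lead and move the ranking assay into lipid. How often detergent misleads in this way is unknown, so do not discard the hit untested.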